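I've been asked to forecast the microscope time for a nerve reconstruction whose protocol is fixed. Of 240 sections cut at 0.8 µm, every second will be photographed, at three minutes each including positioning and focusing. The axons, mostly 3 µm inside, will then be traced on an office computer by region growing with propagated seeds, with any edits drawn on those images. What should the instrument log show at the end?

Handling overhead is what usually spoils such estimates, but the three minutes already cover finding and focusing each section.

I do pause at thinning a series that a program must follow step by step, since a saving in steps can come back as failures. For axons below about 4 µm, using alternate sections tends to add about a third to the total corrections, probably because seeds miss the small interiors more often. That may well happen here.

To change my number, though, those corrections would have to occupy the microscope. They will be made at a desk, on pictures already taken, and I am forecasting instrument time alone. However often the tracer stops, there will be 120 photographs. The ordinary multiplication holds: 120 sections at three minutes each is 360 minutes, so I'll forecast six hours.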